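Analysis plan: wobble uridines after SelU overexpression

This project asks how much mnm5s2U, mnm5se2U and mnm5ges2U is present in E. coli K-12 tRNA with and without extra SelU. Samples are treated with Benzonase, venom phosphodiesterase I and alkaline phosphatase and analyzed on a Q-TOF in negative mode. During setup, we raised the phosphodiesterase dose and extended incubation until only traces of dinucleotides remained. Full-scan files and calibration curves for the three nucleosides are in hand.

The detail that matters is that digestion was judged by the disappearance of dinucleotides. With these enzymes and targets, their cleavage apparently yields both free nucleoside and an unidentified species 154 Da above it. A nearly empty dinucleotide trace therefore does not establish full recovery.

**Ions.** The extraction list will contain these calculated [M−H]− values, with priority given to the unexamined +154 species.

| Target | Nucleoside | +154 species | Dinucleotide with uridine |
|---|---|---|---|
| mnm5s2U | 302.081 | about 456.1 | 608.106 |
| mnm5se2U | 350.026 | about 504.0 | 656.051 |
| mnm5ges2U | 438.206 | about 592.2 | 744.232 |

**Search.** No retention limits will be imposed. The +154 shift is only nominal, so those windows will open at ±0.2 and then close in on the observed masses.

**Identity.** Assignment requires a fitting isotope envelope, fragments from the appropriate modified base, and no matching peak in an enzyme-only control.

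**Totals.** For every target, we will sum area divided by form-specific response factor across all three forms. The existing curves cover free nucleosides alone, making equal-response totals semiquantitative.

**Recovery.** A grid of enzyme doses and incubation times will show whether totals are conserved as the forms redistribute. Where possible, we will include a measured amount of modified oligonucleotide. Free nucleoside spikes bypass cleavage and will not count as proof of recovery.

**Reporting.** Targets with negligible additional forms will be read from the usual curves. Where those forms are appreciable and lack calibration, we will either validate an alternative digestion or restrict the claim to a lower bound or detection.

**Limits.** Support for the +154 species is qualitative and comes from one laboratory. Neither its mechanism of formation nor its yield is established, which rules out a standard multiplier.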